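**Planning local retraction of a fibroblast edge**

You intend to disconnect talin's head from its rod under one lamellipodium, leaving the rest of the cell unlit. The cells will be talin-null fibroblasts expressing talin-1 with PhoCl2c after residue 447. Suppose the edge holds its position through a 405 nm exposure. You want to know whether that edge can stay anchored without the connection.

The usual response is to increase the exposure and then score a stable edge as independent of the connection. That reading is unsafe, because even minutes of intense violet light fail to collapse cells with PhoCl2c in this essential linkage.

**Remedy.** Change to AsLOV2-Zdk2, with which weak blue pulses collapse many cells in tens of seconds.

1. Fuse residues 1–447 to mCherry–AsLOV2(V416L), and put Zdk2–YPet ahead of the remaining talin.
2. Verify that the chains rescue null cells together in darkness, but not singly.
3. Acquire images at 514 and 561 nm. Keep 488 nm off, as it loosens the pair.
4. Pulse the lamellipodium repeatedly at 458 nm, beginning around 3.2 mW/cm² with four scan iterations.
5. Treat a light-insensitive control (AsLOV2 with C450A, L514K, G528A, L531E and N538E) identically, turning the light down if it reacts.
6. Compare area and both colors with baseline and the unlit side.

**If the edge persists.** Parting colors indicate release, while overlap is inconclusive. When they stay together, try more frequent pulses that leave the control unaffected. Withhold a verdict of dispensability until you have confirmed release and stressed the edge mechanically.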